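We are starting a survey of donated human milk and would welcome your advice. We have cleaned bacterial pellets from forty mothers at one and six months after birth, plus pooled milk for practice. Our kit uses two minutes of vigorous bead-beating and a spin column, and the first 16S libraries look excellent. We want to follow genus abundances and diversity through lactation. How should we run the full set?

Pilot a predigestion first. In cow's milk, beating alone can yield excellent libraries yet underreport staphylococci, streptococci and Shannon diversity. Incubate pellets with mutanolysin and lysozyme at 37 °C, then proteinase K at 55 °C, allowing half an hour apiece, before beating and purifying. Stronger beating is not automatically better: test low and high intensities on known proportions of intact staphylococci, streptococci, Gram-negatives and Corynebacterium, and take the closer match. Results differ between labs and human milk needs its own validation, so compare replicates of your pool with and without enzymes.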